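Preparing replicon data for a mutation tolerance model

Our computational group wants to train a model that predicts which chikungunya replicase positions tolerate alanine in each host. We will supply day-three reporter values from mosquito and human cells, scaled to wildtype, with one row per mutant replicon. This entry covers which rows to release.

Rows active in just one host may carry the wrong genotype label. Wildtype can supplant at least one chikungunya double-alanine replicon in mosquito cells without the reporter showing it.

1. Sequence the mutated site by RT-PCR and Sanger from active cultures at 48 to 72 hours, with input and no-reverse-transcriptase controls, to identify the genome.
2. Exclude rows with wildtype peaks, which could teach false tolerance.
3. Verify RNA levels clearly above polymerase-dead, since input lingers, and sequence the remaining coding region for compensation.
4. Release only the rows that pass.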